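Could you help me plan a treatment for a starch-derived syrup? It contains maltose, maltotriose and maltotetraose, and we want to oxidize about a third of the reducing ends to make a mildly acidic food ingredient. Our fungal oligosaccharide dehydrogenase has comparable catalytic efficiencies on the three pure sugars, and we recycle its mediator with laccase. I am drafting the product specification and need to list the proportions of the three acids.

Base the specification on partly oxidized syrup that you have analyzed. Efficiencies from pure sugars can underestimate a preference for longer chains once they share a vessel. Support for this is thin and comes from a different enzyme, so yours needs its own test.

1. Set up triplicates of each sugar, an equimolar blend and the syrup with your production mediator system. Hold both enzyme doses constant per reducing end.
2. Use a pilot to choose sampling times on either side of one-third conversion. Exhausted reactions reveal no preference.
3. Measure all sugars and acids by hydrophilic interaction chromatography with evaporative light scattering detection, fitting a quadratic standard curve for each.
4. Verify that sugar plus acid holds steady for every size. A trace of amylase could pass for selective use of maltotetraose.
5. Turn the converted fractions f into ln(1 − fA)/ln(1 − fB), and compare this with your efficiency ratio, allowing for error in both.

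If they disagree, trust the mixed reactions, and list the acid proportions found in the syrup at your stopping point.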